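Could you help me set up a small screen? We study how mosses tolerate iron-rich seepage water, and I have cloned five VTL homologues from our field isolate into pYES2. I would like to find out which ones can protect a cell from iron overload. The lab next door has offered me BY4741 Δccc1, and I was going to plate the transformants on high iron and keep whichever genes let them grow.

Ask for DY150 Δccc1 and its wild-type parent, even if that means writing to a more distant lab. Your screen discards negatives, and BY4741 can give a negative for a plant VTL that rescues in DY150, which derives from W303. That advice rests on little evidence and may not hold for moss proteins, but you can check by screening in both hosts.

1. Introduce each clone into the DY150 mutant. Prepare the mutant with empty vector, with Arabidopsis VIT1 and, if possible, with a proven VTL, plus the parent with empty vector.
2. Plate a fivefold dilution series on uracil-free synthetic galactose agar containing either no extra iron or 5 mM FeSO4.
3. Make sure all strains grow on the first plate and the controls separate on the second. Otherwise, adjust the dose.
4. Keep every clone that outgrows the empty-vector mutant, however incomplete the recovery.

Do not drop a gene on a BY4741 result until you have repeated it in DY150. Hits will point to iron removal from the cytosol, though their role in the moss will need separate work.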